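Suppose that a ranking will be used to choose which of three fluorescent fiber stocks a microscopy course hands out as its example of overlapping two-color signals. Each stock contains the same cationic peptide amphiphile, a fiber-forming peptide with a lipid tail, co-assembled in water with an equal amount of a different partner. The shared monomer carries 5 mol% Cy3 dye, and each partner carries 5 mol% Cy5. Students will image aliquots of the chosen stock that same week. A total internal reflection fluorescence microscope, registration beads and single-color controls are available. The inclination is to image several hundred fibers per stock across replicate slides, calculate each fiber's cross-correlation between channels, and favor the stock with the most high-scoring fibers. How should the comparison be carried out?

The students need to see two colors on the same fibers, so that is what our score should reward. Light microscopy blurs detail below roughly 250 nanometers, meaning that mixed monomers, short alternating domains and two tightly bundled fibers can all look alike. That would defeat a claim about molecular mixing, but any of them would make a valid example of overlapping signals.

Could the dyes mislead us? With equal amounts of each component, about one molecule in forty carries each dye, putting many Cy3 and Cy5 molecules within energy transfer range in a mixed fiber. Cy3 may therefore dim. Correlation is insensitive to a uniform change in brightness, however, and if dimming buries a channel in noise, that stock really is a worse teaching sample. The available beads and single-color controls let us handle channel offsets and bleed-through in the ordinary way.

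The calculation itself needs a little thought. Correlation compares variations around a mean, so along the centerline of an evenly labeled fiber we might be correlating little more than noise, and perfect overlap could score poorly. In a narrow image region including the dark flanks, both channels rise and fall together across the fiber, and the score reflects the overlap that students see. A single-color fiber still scores low.

Stocks can also change as monomers exchange or fibers bundle, but we are choosing among the very preparations that will be handed out that week, so long-term stability hardly matters. Several hundred fibers give a sampling error of about three percentage points if independent, and replicate slides will show additional variation. A near tie would just mean that either stock serves.

The proposed comparison is very likely to pick a suitable stock. We should use it, scoring each fiber with a consistent narrow margin of background and ranking by the fraction above one common cutoff, so that imaging more fibers confers no advantage. The winner can then go to the class.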